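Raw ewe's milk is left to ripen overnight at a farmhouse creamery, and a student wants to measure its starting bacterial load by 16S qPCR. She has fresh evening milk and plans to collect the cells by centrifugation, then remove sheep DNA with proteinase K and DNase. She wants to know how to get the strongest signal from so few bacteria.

Calcium holds casein micelles together, and spinning packs them into a clot that probably hinders proteinase K. Chelation should therefore precede spinning: add 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE to 45 mL milk.

Briefly treating the pellet instead, even with nominally sufficient EDTA, delays Ct by roughly 1.6–2 cycles. Since product nearly doubles each cycle, signal falls by 2^ΔCt, or three- to fourfold.

That estimate rests on limited evidence from cow's milk, so she should check both orders on split samples.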